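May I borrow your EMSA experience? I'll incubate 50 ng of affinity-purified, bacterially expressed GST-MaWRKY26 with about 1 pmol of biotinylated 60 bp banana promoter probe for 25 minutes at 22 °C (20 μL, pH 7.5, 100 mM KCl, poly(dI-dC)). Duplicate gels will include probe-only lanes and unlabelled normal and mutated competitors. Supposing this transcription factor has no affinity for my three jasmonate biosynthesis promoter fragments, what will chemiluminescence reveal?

I start from what makes the light. Streptavidin-peroxidase reports biotin on the membrane, so I will see the probe wherever it runs, and neither GST-MaWRKY26 nor the unlabelled competitors should be visible. With no affinity, the probe has no reason to leave its usual position.

Could nonspecific binding still produce a shift? I estimate that 50 ng of fusion protein is roughly 0.6 pmol, or 30 nM, against 50 nM probe. That is a modest protein concentration, and 100 mM KCl with poly(dI-dC) should suppress weak electrostatic sticking. GST can dimerise the fusion and strengthen existing binding, but it will not supply DNA recognition itself.

I also consider bacterial contaminants, including DNA-binding proteins and E. coli's naturally biotinylated carboxyl carrier protein, which streptavidin would detect directly. After affinity purification, these should be a small fraction of an already small load, so a convincing band is unlikely. If one appeared, a protein-only lane would identify a biotinylated contaminant, and that band would also resist both competitors.

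Finally, 1 pmol is a lot of probe for chemiluminescence, where tens of femtomoles usually suffice. The free band may saturate or smear, and a long exposure may reveal minor probe species or material caught in the wells. Probe-derived bands would also appear in the probe-only lanes, so they should not be mistaken for complexes.

For all three fragments, I expect a strong free-probe band near the bottom of the gel and no reproducible protein-dependent shifted band. The protein lanes should look essentially like the probe-only lanes, and neither normal nor mutated competitor should change the pattern. I would take a short exposure to keep the free band readable, and include a W-box probe that this protein can bind, since an inactive preparation would give the same picture.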